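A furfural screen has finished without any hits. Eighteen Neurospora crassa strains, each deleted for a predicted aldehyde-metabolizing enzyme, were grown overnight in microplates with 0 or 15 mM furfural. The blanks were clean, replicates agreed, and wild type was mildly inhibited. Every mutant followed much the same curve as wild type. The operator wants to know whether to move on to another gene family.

Keep all eighteen for now. Mild doses can hide sensitivity, and limited evidence shows that some defects visible on agar escape liquid readings altogether.

Repeat in both formats with replicated wild-type controls, adding 30 and 60 mM. Score germination, lag and extension separately. Measure colonies over several days, fitting rates only once growth begins. Divide the mutant's treated/untreated rate ratio by the wild-type ratio, and look for values reproducibly below one, beyond control variation. Abandon a strain only if neither format shows sensitivity.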